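A hasty reader, seeing that T cells fail to multiply against a tumor, would declare their receptor useless. Yet such cells may kill that tumor. Division possibly needs extra stimulation that the tumor doesn't provide, so a screen based on division throws away working receptors.

Now consider rats trained to keep their snouts in a port until a cue. Scoring impulsivity only by early arrival at the reward misses the more frequent occasions when they pull out and return. In both cases, the event counts only if something further happens.

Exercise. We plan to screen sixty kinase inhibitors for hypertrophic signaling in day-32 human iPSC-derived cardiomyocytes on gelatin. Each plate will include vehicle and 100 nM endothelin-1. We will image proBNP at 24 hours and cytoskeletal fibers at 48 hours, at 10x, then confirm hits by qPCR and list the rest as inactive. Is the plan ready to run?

Solution. The first stage admits only responses that become visible, and confirming its hits can never recover those that stop short. Gene induction corresponds to the killing or the brief withdrawal, and a changed image to division or arrival at the reward. The inactive list is therefore liable to be too long.

The plan needs revising. In these cells, proBNP staining and morphology can both miss compounds that raise NPPA or NPPB mRNA two- to fivefold, even while endothelin-1 stains clearly. Run qPCR for both genes on all sixty at 24 hours, ideally across four or five differentiations, and add 10 nM bryostatin-1 as a moderate control. List a compound as inactive only when both controls respond and both upper confidence limits fall below your threshold. Set that from vehicle variability, treating 1.5-fold as an unvalidated starting point.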